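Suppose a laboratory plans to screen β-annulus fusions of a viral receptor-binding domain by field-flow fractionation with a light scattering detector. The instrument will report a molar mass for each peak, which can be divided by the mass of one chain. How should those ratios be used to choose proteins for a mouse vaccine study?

Rejecting ratios near one could eliminate a strong immunogen. The ratio counts chains per species in dilute buffer, whereas titer reflects events in tissue, so the first sets no ceiling on the second. Indeed, one viral receptor-binding domain carrying this peptide looks mainly monomeric by light scattering yet substantially outperforms unfused antigen in mice. Changing the separation method still measures only size.

A rule follows, though it is untested against alternatives. Keep every pure, soluble, folded fusion, inject the affinity-purified preparation without isolating monomer, and choose by titers and neutralization against matched unfused antigen.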